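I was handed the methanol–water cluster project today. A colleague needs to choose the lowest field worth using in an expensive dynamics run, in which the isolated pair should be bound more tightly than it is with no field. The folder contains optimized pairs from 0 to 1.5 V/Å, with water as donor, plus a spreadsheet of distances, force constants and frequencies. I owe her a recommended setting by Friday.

Her setting depends on where binding really starts to increase, and the spreadsheet cannot establish that. The contact length might sit still while the well deepens, and the force constant only tells me curvature. Picking the first red shift is risky too, because near 0.5 V/Å the donor stretch can soften while binding is unchanged or a little weaker.

What I chiefly lack is monomers in the same fields. If I borrowed zero-field ones, their ordinary stabilization would masquerade as binding, and I could recommend too low a setting.

First I'll confirm that the pair geometries and harmonic frequencies share one conformer and a suitable level, such as CCSD/aug-cc-pVTZ. Automatic reorientation must be off, with the field along the donor bond toward methanol. Then I'll optimize each molecule alone at every field, dipole aligned.

Next I need CCSD(T) energies for everything, taking the correlation limit from triple and quadruple zeta as (64E₄ − 27E₃)/37. I can then plot D(F) = E_water(F) + E_methanol(F) − E_pair(F), noting that it includes the price of deforming and rotating both partners.

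For corroboration, I'll pick out the donor stretch by its motion and plot Δν = ν(F) − ν(0) against both field and D. I'll check for O–H lengthening and compare with free water's shifts, leaving the unreliable bends aside. Above roughly 0.5 V/Å I expect the trends to match. Wherever they don't, the energy wins.

I can probe the cause with symmetry-adapted perturbation theory in the field, looking for growing induction. Its total belongs beside the coupled-cluster interaction energy of monomers frozen in their paired geometries and orientations, rather than beside D.

I'll recommend the lowest field where D clearly exceeds D(0), adding points nearby because the rule of thumb is thinly supported. I'll also warn her that convergence may fail past about 1.5–2.5 V/Å, and that liquids may behave differently.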